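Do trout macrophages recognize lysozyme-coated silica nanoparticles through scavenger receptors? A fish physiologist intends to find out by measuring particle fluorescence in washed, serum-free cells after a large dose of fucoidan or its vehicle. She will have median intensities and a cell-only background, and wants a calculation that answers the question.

Each median combines background and particle signal, so calculate R = (fucoidan median − background)/(vehicle median − background). R reflects everything fucoidan does, and measures blockade alone only if nothing else changes. However, high-dose fucoidan increases bare PEGylated polymersome uptake in serum-free RAW 264.7 macrophages. Trout cells and silica need their own check, which is R for bare particles at the same dose. If bare R exceeds one, coated R below one supports a coating-dependent route, while coated R of one or more cannot exclude receptors. She should measure both ratios side by side.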